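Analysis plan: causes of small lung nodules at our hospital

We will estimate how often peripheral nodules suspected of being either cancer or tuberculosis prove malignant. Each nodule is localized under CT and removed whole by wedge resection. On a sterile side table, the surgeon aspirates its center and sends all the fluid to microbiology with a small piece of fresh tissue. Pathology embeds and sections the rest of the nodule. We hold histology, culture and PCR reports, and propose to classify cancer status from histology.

Histology will determine cancer status as proposed, and microbiology will continue to receive all the fluid.

The allocation would deserve changing if the tissue came from needle cores. Cores can fail or pass beside the tumor. In that setting, fluid drawn through the introducer just before withdrawal should be shared with pathology as a formalin-fixed cell block, which is weaker alone but finds different cancers and may halve the misses. Here the nodule is removed whole. The pathologist already has the tissue from which any aspirated cells came, so there is no needle sampling gap for a cell block to fill.

The analysis will proceed as follows.

1. We will include consecutive resections. Where a patient has several nodules, we will use the one that prompted surgery.
2. We will confirm from the operative and pathology reports that the specimen contains the target nodule, and list any exceptions separately.
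3. We will classify each nodule as malignant, benign or indeterminate from its final histology, including any immunohistochemistry.
4. We will classify infection separately, using organism stains, cultures and tuberculosis PCR together, because each can miss cases. A positive culture will not override a malignant finding.
5. We will tabulate cancer alone, infection alone, both, and neither identified. Granulomas without an identified organism will be reported as unexplained.
6. We will divide malignant nodules by all included nodules and give a 95% Wilson confidence interval. We will calculate this twice, counting indeterminate nodules first as benign and then as malignant.

The estimate will apply to patients selected for surgery, who are likely to have cancer more often than patients whose nodules are simply watched.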